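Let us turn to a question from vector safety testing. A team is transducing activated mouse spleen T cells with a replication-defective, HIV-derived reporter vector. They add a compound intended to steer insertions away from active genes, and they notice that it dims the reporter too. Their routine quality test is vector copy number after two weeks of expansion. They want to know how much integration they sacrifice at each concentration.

Copies per cell in a growing culture record both how many proviruses went in and how well their host cells multiplied afterward. In primary human T cells, those expressing an HIV reporter appear to be outgrown, while those carrying silent proviruses persist. If that happens here, the bright control culture loses copies and the dim treated culture holds on to them. After two weeks, the compound could seem to cost nothing, or even to improve integration.

So the team should sample around day 3. Unintegrated DNA is still present then, so they need an integration-specific assay. In human cells we use nested Alu-LTR qPCR, and in mice we anchor on a repeat such as B1. They should normalize to a single-copy gene and divide treated by control to get the integration remaining.

Next, they should repeat around day 7 and divide late copies by early copies at each concentration. Retargeting may alter detection efficiency, but that largely cancels within this ratio. If retention rises with dose, the routine test understates their loss. If it is similar across doses, a late harvest is acceptable. The evidence is indirect and comes from few human donors, so mouse cells need this check.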